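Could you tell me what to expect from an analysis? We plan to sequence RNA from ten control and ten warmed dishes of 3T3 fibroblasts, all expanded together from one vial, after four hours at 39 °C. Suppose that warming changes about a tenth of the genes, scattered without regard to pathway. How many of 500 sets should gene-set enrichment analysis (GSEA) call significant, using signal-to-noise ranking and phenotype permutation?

Your sets will be judged on a readout that can rise for more than one reason. When that is so, groups well supplied with the irrelevant reason stand out regardless. A gene used to mark hearing areas in finch brains is also induced by movement, so when song sets the birds hopping, movement areas join the auditory map.

Your counterpart of hopping is transcript abundance. Dishes grown together often have low dispersion, that is, little variation beyond counting noise, and signal-to-noise scores then climb with read count. Some sets will happen to hold a few abundant, changed genes, whose large scores disappear under permuted labels. You would see coordinated responses where there are only scattered ones.

So although the right answer is almost none, expect many false sets at dispersions of 0.01 or less, even with ten replicates, and rapidly fewer as dispersion rises. Cell lines vary too much for me to give a number. Estimate yours with edgeR, and compare the spread of scores across bins of 1,000 genes ordered by count. If it grows steadily, move to preranked GSEA with all expressed genes, the unweighted statistic and gene-set permutation. Correlated genes can still inflate that test, so check key sets with camera.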